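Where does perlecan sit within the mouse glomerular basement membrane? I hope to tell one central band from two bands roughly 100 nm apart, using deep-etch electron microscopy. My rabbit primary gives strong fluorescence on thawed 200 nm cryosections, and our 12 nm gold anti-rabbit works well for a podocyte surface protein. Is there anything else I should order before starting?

Best answer: Order unconjugated goat anti-rabbit IgG and 12 nm gold anti-goat IgG, and label in three layers. Your present conjugate may leave the basement membrane almost empty, probably because bulky gold enters cross-linked matrix poorly. Neither of your checks tests that. An unconjugated bridge may reach buried primaries and give the gold more accessible binding sites.

Refix in 4% paraformaldehyde for 20 minutes, wash, and quench with 50 mM glycine. Block in 2% IgG-free BSA/PBS, then apply the primary, each overnight at 4°C. Avoid goat serum, which the gold would bind. Apply the bridge at room temperature, initially for two to three hours at your fluorescent secondary's concentration. Follow both antibodies with three 20-minute PBS washes. Add gold at about 1:15 for two hours, wash three times for 10 minutes, and fix in 2% glutaraldehyde.

The bridge adds up to roughly 10–15 nm, which your spacing tolerates. Evidence for the benefit is qualitative and limited to agrin, so compare particles per membrane length with two-layer, no-primary and no-bridge sections.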